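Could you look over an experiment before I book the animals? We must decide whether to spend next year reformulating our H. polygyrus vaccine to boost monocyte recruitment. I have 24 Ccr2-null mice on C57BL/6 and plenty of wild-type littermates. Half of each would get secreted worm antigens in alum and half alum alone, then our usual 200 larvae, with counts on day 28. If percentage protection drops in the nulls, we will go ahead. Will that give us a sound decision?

Normally you would score each genotype against its own alum group, but your alum-only nulls may never reach day 28. They can bleed fatally into the intestine when larvae leave the wall on days 7–9, even though vaccinated nulls survive and expel the worms.

Evidence for this is limited, so first challenge a few unvaccinated nulls under agreed humane endpoints. Check weight, pallor, posture and faecal blood throughout days 6–10. If you lose any, reserve alum-only nulls and matched comparators for larval and cell counts on days 5–6.

Base your decision on the day-28 difference between vaccinated nulls and vaccinated littermates, with its confidence interval. Alum-only littermates will confirm that the challenge took. Present survival alongside, and label any lost group unavailable.

Confirm that intestinal monocytes are reduced and look for live worms in the wall. If both vaccinated groups are nearly clear, clearance does not need CCR2, which weakens the case for reformulating, although other macrophages could still matter. Deaths among controls concern surviving infection and would not justify the project.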